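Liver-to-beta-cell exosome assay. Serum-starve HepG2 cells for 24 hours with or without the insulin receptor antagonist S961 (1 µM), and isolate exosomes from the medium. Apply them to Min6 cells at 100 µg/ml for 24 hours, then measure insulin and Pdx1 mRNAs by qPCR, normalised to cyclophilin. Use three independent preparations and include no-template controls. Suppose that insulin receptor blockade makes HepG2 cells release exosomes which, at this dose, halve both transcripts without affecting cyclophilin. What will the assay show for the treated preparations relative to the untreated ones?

Let's start with what the qPCR responds to, which is the amount of each amplifiable transcript relative to cyclophilin. Halving a target delays its threshold crossing by about one cycle, and we are given that cyclophilin stays put. Insulin mRNA is long-lived, but the supposition already grants that it halves at this dose.

Could RNA delivered by the exosomes distort that ratio? HepG2 cells are not a meaningful source of insulin or Pdx1 message, but they do express cyclophilin. To produce a twofold shift, the vesicles would have to deliver as much amplifiable cyclophilin as the Min6 cells contain, and do so in only one arm. Vesicles carry very little intact mRNA, so with washed cells and mouse-specific primers we can dismiss this.

Now let's imagine that the exosomes did nothing. We would expect a ratio near one, unless S961 came through the isolation and blocked the Min6 cells' own insulin receptors, which could push these transcripts downward. We start at 1 µM and the antagonist acts at nanomolar levels, so roughly 1% of that concentration in the final culture could matter. Free S961 is a peptide of about 5 kDa, and washing or size exclusion should remove nearly all of it, whereas an unwashed pellet could retain some. It would also have to compete with the insulin that Min6 cells secrete. Any remaining effect would most likely deepen the decrease a little, so it is unlikely to hide the one we have supposed.

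We should therefore see insulin and Pdx1 mRNAs at about 0.5 times the levels obtained with untreated-cell exosomes, a ΔΔCt of about +1, with unchanged cyclophilin and blank no-template controls. To attribute that decrease to exosomes in a real run, we would also process control conditioned medium spiked with S961 after collection, since no-template controls cannot reveal drug carryover.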